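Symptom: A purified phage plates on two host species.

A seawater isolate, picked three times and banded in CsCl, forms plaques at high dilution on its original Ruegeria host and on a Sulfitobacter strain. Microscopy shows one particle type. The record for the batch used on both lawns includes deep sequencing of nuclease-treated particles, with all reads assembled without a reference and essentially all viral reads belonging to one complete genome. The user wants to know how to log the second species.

Diagnosis: The phage infects both strains. An unexpected host could signal a hidden second phage when a stock has been judged only by picking, banding and appearance, since similar particles can persist together through those checks. Here, a single genome already accounts for the viral reads from the tested batch, which excludes that explanation down to the detection limit.

Action: Log both strains as hosts of this phage and record the titer on each. Continue with the remaining panel as planned. The batch needs neither repurification nor genome-specific PCR.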